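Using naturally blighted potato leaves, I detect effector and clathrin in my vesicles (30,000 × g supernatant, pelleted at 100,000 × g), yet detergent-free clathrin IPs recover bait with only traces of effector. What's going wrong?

Most likely, you're discarding the effector-carrying compartments in the 30,000 × g pellet.

1. Plant vesicles uncoat gradually, so clathrin persists on larger early endosomes that sediment sooner. Resuspend that pellet without detergent as your main IP input, trying Ara6 or another Rab5 alongside clathrin.
2. Blighted tissue contributes pathogen vesicles and debris, so your effector and clathrin may be in different particles that pellet together. Use living lesion margins, or inoculate leaves and harvest after two to three days, before necrosis.
3. Harsh resuspension can shed coats, leaving free clathrin as bait. Use MES near pH 6.5 to stabilize them, or capture directly from a 1,000 × g supernatant.

The best fraction may vary, so first IP both pellets from one extract, including a control IgG pull-down. Compare total effector and effector per bait in the eluates, since crude blots won't predict recovery. If recovery stays poor, test comigration on a sucrose gradient and protease protection with and without Triton. Traces may be genuine for such transient carriers.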